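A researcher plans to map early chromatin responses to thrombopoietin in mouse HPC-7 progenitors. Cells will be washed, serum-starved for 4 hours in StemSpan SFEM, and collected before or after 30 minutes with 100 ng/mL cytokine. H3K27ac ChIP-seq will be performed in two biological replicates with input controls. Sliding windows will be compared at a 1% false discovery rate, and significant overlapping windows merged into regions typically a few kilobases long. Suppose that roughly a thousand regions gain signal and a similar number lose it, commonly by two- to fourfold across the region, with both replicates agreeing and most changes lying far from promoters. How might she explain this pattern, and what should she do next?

H3K27ac ChIP measures the amount of acetylated histone on a stretch of DNA, so its signal depends on both nucleosome occupancy and acetylation per nucleosome. Input controls do not separate the two. Could thrombopoietin simply be changing how much H3 is present?

The size and breadth of the changes make that unlikely. A region of a few kilobases carries roughly 10 to 20 nucleosomes. A two- to fourfold loss through occupancy alone would require removing half to three quarters of them, and a comparable gain would require the region to have started largely empty. Remodelling at enhancers usually displaces one or a few nucleosomes around transcription factor sites, which can alter the shape of a peak but would not readily produce these changes across some two thousand regions. Acetyl groups, by contrast, turn over within minutes, so 30 minutes is ample time to add or remove them.

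She can therefore interpret the pattern as rapid gain and loss of acetylation, mainly at candidate enhancers. Thrombopoietin acts through MPL and JAK2 to activate STAT and MAP kinase signalling, and the responding factors can recruit p300/CBP to their targets. Other enhancers could lose acetylation as activators or limiting coactivators leave, or as deacetylases are recruited. Agreement between replicates and similar numbers moving in each direction fit a selective response in which one set of elements is activated while another is dampened.

Next, she should compare transcription factor motifs and existing binding profiles between the gained and lost regions, looking particularly for STAT sites among the gains. She should then measure nascent RNA over the same interval and link the regions to genes, ideally using promoter contact data. If transcription follows acetylation, CRISPR interference or deletion at a few strong candidates will test whether those enhancers drive the response.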